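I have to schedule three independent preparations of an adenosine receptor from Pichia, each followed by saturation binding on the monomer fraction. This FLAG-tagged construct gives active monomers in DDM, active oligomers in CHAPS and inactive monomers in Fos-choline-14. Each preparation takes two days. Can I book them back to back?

The schedule holds only if the detergent is settled, and two of these have complementary faults. Blending such a pair takes tuning, since too much of the mild partner can restore clusters, probably through incomplete dissolution. MT1 is like that, needing CHAPS kept to 0.1% and at least matched by Fos-choline-14.

But MT1 needs a blend because no single detergent delivers active monomers. For my construct, DDM does, so I have no mixture to tune and no reason to reserve days for a titration.

I'll book six working days, use the usual DDM buffers for extraction and both columns, and start each preparation from a separate culture. Each monomer pool will get its own binding curve.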